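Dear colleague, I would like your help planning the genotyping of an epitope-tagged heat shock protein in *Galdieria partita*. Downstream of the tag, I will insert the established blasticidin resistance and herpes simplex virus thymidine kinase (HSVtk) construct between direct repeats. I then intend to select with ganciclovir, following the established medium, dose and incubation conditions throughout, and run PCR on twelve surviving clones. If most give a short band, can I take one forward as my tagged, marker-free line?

Short bands of this kind arise when the two repeats recombine and remove the DNA between them, bringing your primer sites closer together. That happens in a small minority of cells. Ganciclovir makes them easy to find, because HSVtk turns it into a poison in the cells that still hold the cassette.

There is an algal system where this enrichment fails. Haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1 carrying HSVtk fused to a chloramphenicol resistance enzyme keeps growing in ganciclovir, only a little more slowly, and 5-fluoro-2′-deoxyuridine is used for it instead. You, however, will be using the species, construct and conditions of the established *Galdieria partita* system, where ganciclovir does its job. That holds whatever explains the behavior of Ha1, so your selection can stay as written.

Here is the order I would follow.

1. Select with blasticidin and identify a transformant with the tag and cassette at the intended site. Save some of its DNA to serve as the parental sample on your gel.
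2. Move it to medium without blasticidin, so that cells losing the cassette can multiply.
3. Apply ganciclovir under the established conditions and wait for survivors to grow.
4. Isolate your twelve clones, so that each PCR describes a single lineage.
5. Amplify across the tag and cassette site, with the parent and wild type alongside. Calculate the expected sizes from your map. The excised allele should be shorter than the parental one and should still contain the tag.
6. Include a primer pair within the cassette in the same genotyping run, since short products amplify more readily than long ones. The parent should give this band, and a marker-free clone should not.

So the answer is yes. Select with ganciclovir, choose a clone with the expected short product and no cassette band, and begin your heat shock work with it.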